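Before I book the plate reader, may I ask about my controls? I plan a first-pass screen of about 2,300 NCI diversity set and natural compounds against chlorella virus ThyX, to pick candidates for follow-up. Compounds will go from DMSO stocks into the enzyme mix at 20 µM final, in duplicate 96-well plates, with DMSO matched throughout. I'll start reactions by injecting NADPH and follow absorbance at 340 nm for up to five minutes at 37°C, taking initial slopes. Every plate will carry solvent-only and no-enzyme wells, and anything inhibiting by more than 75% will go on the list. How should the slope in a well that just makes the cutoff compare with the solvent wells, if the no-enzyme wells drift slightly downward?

The measured slope combines enzymatic NADPH oxidation with background loss, which the no-enzyme wells estimate. One concern is whether a substrate runs out before that slope is captured. With a path of roughly 0.5 cm, 100 µM NADPH gives about 0.3 absorbance units. An illustrative fall of 0.020 per minute consumes about 6 µM per minute, or 30 µM over the run. That is modest beside a typical NADPH supply of a few hundred micromolar and roughly 200 µM dissolved oxygen, so initial slopes should hold.

Compounds can also absorb at 340 nm. At 20 µM, even an extinction coefficient of 10,000 per molar per centimetre adds only about 0.1 absorbance units, and a constant offset leaves the slope unchanged.

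Some hits may inhibit through aggregation or nonspecific binding, which is plausible at this concentration. These still slow the reaction, so they affect which candidates survive follow-up without altering the cutoff. Retesting hits with about 0.01% Triton X-100 is the appropriate next step.

The controls are suitable for a first pass. A well at the cutoff retains a quarter of the enzyme-dependent rate plus all of the drift, so its slope equals the no-enzyme slope plus 0.25 times the difference between the solvent and no-enzyme slopes. With solvent wells at −0.020 and no-enzyme wells at −0.001 per minute, the cutoff is −0.00575, about 29% of the solvent slope. A well that just qualifies therefore falls slightly more than a quarter as steeply as the solvent wells.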